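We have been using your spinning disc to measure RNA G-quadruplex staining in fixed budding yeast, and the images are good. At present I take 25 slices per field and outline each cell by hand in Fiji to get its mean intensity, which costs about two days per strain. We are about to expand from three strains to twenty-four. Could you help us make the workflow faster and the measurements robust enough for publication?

Yes, I would automate the outlining with Cellpose and batch the measurements, which should reduce your hands-on time to an hour or so of checking per strain. Your existing hand outlines are an ideal test set.

- Segment on an independent channel, such as brightfield or a spectrally separate cell wall stain, so that dim cells are not missed. Outlines from the middle slice usually suffice. Decide once how to treat buds, and exclude cells touching the edge.
- Keep the 25 slices if they span whole cells, and measure sum projections, since maximum projections exaggerate noise and bright spots. Correct for uneven illumination, subtract background, and export area, mean and integrated intensity. Larger cells are thicker, so check whether differences simply follow size.
- Validate against your three finished strains, comparing automatic and manual values for the same cells. Then freeze the settings and save outline overlays for blinded spot checks.
- Automate acquisition with a glass-bottom 96-well plate coated with concanavalin A, using saved positions and autofocus. Fix laser power and exposure so that the brightest strain does not saturate.
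- Grow three or more independent cultures per strain on different days, harvest at matched density, and measure about 200 cells from each. Randomise well positions and put your reference strain on every plate.
- Include unstained and RNase-treated controls in each batch, and check each strain unstained once. Autofluorescence varies, particularly in ade2 strains. Before scaling up, also compare DNase with buffer alone on your reference strain, since even nominally RNA-selective dyes may pick up appreciable DNA signal in small cells with guanine-poor RNA. Whether this affects yeast is uncertain, but if the signal drops, digest routinely and measure the RNase-sensitive remainder. Confirm key hits with a total RNA stain and competition by a quadruplex ligand.

For statistics, treat each culture's median as one replicate, include batch in the model, and use Dunnett's test against the reference. Plot those medians over the single-cell values.

If Cellpose struggles, retrain it on a few corrected fields or try YeaZ, which is built for yeast. If you only need whole-cell intensity, flow cytometry is a faster screen, leaving microscopy for the hits. Send us a few raw stacks with their saved outlines to start the validation.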